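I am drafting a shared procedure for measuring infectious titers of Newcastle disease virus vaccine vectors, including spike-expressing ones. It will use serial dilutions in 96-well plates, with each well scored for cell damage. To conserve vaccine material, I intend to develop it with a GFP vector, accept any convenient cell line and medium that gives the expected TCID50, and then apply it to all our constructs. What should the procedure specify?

Change the acceptance rule first, so that the assay is judged with the vaccine construct it will measure. Spike-expressing LaSota reads lower on HEK293 in DMEM than on Vero in VP-SFM, whereas the GFP vector gives similar titers on both by day 7. Your rule would pass the weaker assay. Other inserts and strains are untested, so assume neither a gap nor agreement for them.

Specify these steps:

1. Seed 15,000 adherent Vero cells per well in 100 µL VP-SFM with 4 mM GlutaMAX.
2. The next day, replace this with 100 µL medium containing 1 µg/mL trypsin and virus in tenfold dilutions, or fivefold for low titers. Leave some wells uninfected.
3. Incubate at 37 °C in 5% CO2.
4. Score rounding, aggregates and monolayer disruption on days 4 and 7, and calculate by Spearman–Kärber.

Make Vero in VP-SFM the standard for all constructs, and permit another setup only when triplicate titrations of one stock of that vaccine agree between the two.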